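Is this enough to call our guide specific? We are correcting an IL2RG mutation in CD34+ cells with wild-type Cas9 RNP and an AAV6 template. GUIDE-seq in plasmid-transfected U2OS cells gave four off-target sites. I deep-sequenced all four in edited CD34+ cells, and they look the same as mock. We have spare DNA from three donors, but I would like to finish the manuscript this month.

Most people would first check those four sites, as you did, since prolonged plasmid expression seems like the worst case. However, tag capture can miss rare breaks, and sites can rank differently in primary cells. Every hit can be negative while an unlisted site is edited.

Run COSMID, allowing up to three mismatches in the 19 PAM-proximal bases, and merge the output with your four hits. Expect dozens of sites, and keep those that were negative in U2OS. **Deep-sequence that whole panel in CD34+ cells edited under your treatment conditions.** Compare each site with its matched mock, and confirm weak signals across donors, including a patient if possible.

If anything is edited, try high-fidelity Cas9 and resequence, checking that on-target indels, template integration and viability hold up.

Report how you chose sites, how many you tested per nuclease, and your detection limit. Evidence on how often misses occur is thin, so your spare DNA is the way to check this guide. For now, you can claim only that four sites lacked detectable indels.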